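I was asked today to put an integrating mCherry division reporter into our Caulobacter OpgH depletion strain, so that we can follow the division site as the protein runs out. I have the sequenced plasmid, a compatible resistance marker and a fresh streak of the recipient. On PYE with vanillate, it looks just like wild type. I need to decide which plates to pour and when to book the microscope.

That healthy streak tempts me to electroporate and select on PYE. But it only tells me that established cells can grow there. Making OpgH depletion derivatives can fail in PYE even with inducer, and adding a reporter counts as construction all over again.

So I will pour M2G plates. Since I don't know which stage is fragile, the recipient culture, recovery broth, selection plates and restreaks will all be M2G with 0.5 mM vanillate, at 30°C. I can't drop the vanillate, because minimal medium doesn't rescue depletion. At three to five days per plating, I should book the microscope about two weeks out.

Could I just add salt to PYE? Low osmolarity is only the likely explanation, and that shortcut hasn't been validated. If I'm curious, I can take a spare aliquot through it alongside.

If nothing correct comes up, I'll check the medium and induction before picking more colonies. Once I have confirmed the integration, fluorescence and vanillate dependence, the new strain can go back into induced PYE.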